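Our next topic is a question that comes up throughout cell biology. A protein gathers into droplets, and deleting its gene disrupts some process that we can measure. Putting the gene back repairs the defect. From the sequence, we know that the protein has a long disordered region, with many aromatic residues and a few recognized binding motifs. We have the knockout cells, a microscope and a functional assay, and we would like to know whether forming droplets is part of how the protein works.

Separate the aromatic types before you mutate anything. Count each type outside the binding motifs, change the most abundant to serine, and go further only if condensation persists. Mutate the rarer types in their own constructs.

Why not remove them all? Because residues outside known motifs can have other jobs, and destroying those makes condensation look essential. In TDP43, preserving the conserved helix is not enough, since two neighboring tryptophans support exon skipping while being dispensable for droplets. Changing phenylalanines alone prevents condensation and leaves splicing mostly intact. You must establish the expendable type afresh for your protein.

Next, verify the loss of condensation at matched cellular concentrations and with purified full-length protein, adding RNA in parallel if it binds RNA. Measure function at matched expression against wild type and deletion controls, and check endogenous targets near native abundance.

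Now remember the asymmetry. A dead mutant has many explanations. A working mutant that cannot condense argues against the requirement, at least for that assay and for assemblies you can detect.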